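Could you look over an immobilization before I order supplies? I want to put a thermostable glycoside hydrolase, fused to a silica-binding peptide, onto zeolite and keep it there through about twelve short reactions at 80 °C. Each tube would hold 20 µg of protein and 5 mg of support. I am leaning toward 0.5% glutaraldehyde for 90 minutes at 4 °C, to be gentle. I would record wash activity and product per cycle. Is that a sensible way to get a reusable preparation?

Keep your loading, time and temperature, but start at 10% glutaraldehyde. With a thermostable β-glucosidase attached this way, your gentle dose leaves about half the enzyme removable by betaine, which releases the peptide. That enzyme is active but insufficiently crosslinked. Going to 3% still leaves about a fifth less bound than 10%, where elution is undetectable. The cold, the mildly acidic buffer and the sparse loading may explain the high requirement.

Your wash readings would miss this, since the peptide stays put in pH 6 phosphate without any crosslinks. Here is what I would do.

1. Bind the enzyme to the zeolite and wash with 50 mM phosphate at pH 6. Prepare an extra tube that will receive no glutaraldehyde.
2. In a fume hood, mix 40 µL of 25% glutaraldehyde with 60 µL of buffer, and resuspend the particles in it.
3. Rotate for 1.5 hours at 4 °C.
4. Wash three times with 500 µL of buffer. Expect the particles to clump.
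5. Measure their starting activity.
6. Take an aliquot and a matching amount of the uncrosslinked control. Incubate each in 100 µL of 1 M betaine, pH 6, for five minutes at room temperature, then spin and save the liquid. Do three rounds in all.
7. Assay the eluates and the particles.

For scheduling, allow for roughly half the activity remaining after your twelve cycles, which is better than you would get without crosslinking.

Read the control first. If it has not released its enzyme, redo the challenge with fresh betaine. If it has, and the crosslinked aliquot also gives active eluates, hold that batch back as under-crosslinked. If only the control elutes and your particles remain active, begin the reaction cycles.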